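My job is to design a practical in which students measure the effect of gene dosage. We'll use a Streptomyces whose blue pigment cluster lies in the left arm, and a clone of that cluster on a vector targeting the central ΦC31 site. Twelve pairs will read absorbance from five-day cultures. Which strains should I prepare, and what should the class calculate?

I can't add this copy without also putting it somewhere new. If the reference lacks the whole addition, the consequences of placement get booked to whichever feature I'm teaching. I remember the trap from rodent malaria parasites, where candidate activators are brought to DNA by the protein TetR. TetR alone can turn the reporter on, for unknown reasons, so only the excess over it counts.

Here the passenger is a central chromosomal setting. With just an empty-vector reference, students might call a darker culture proof of dosage when moving the cluster would have sufficed. A lone relocated copy can do as well as two copies, probably because of that setting. Other labs see no gain from relocation, so I'll pilot our strain before term.

I'll delete the native cluster, check that the blue disappears, and put one copy at ΦC31. After verifying sites and copy numbers, I'll distribute independent clones so that every pair has parent, empty-vector (E), relocated (R) and two-copy (D) cultures. They'll calculate R − E for relocation and D − R for also having the native copy. If R matches E and D exceeds both, they can credit dosage.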